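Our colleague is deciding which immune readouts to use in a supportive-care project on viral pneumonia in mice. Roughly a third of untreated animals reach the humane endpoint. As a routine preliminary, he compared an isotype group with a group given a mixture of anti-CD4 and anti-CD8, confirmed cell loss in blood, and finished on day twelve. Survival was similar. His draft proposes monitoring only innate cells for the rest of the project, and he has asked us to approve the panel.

The panel should wait, because its justification needs two groups that were never run. His comparison estimates the net effect of losing both subsets, and would suit that narrow question. But T cells can protect, cause injury and hold one another in check. Removing either subset can therefore be more lethal than removing both, and an innate-only panel could miss a major influence on survival.

The main revision is to repeat the experiment with anti-CD4 alone and anti-CD8 alone alongside fresh isotype and mixture groups. He should choose numbers for the smallest single-depletion effect that matters. Given his baseline and three corrected tests, about 25 mice per group provide 80% power if survival sinks to one in five. He needs about three times as many if it sinks to two in five.

Day twelve is also too early to finish. He should continue the antibodies and daily weighing to about three weeks, then quantify lung virus, reporting it as a result in survivors. A few additional mice should supply lung counts showing that each antibody removes its target and spares the other subset.

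For analysis, each depletion gets a log-rank test against isotype at 0.05/3, followed by corrected comparisons of the mixture with each antibody. Using surviving proportions S and group sizes n, the interaction is S(mixture) − S(anti-CD4) − S(anti-CD8) + S(isotype), with a standard error near √[Σ S(1−S)/n].

We cannot predict the pattern. Better survival after double depletion rests on one immunodeficient model, while in some others double depletion is the worst treatment. His four groups will provide the check. Should a reversal appear, he should replicate it and assess lung injury, virus, early IgG and circulating interferon gamma before proposing a cause.

T cells belong on the panel if any depletion alters survival, weight recovery or clearance. We would approve omitting them once confidence intervals for all three treatments exclude important effects.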